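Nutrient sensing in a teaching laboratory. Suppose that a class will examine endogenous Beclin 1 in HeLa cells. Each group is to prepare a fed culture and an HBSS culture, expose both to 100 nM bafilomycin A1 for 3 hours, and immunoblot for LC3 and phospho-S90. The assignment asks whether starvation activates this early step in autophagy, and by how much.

A drug that acts on lysosomes might seem unable to disturb an early signal. Yet this bafilomycin treatment induces S90 phosphorylation in fully nourished HeLa cells. Students comparing the two treated cultures could see a band in both and conclude, wrongly, that starvation does little.

Each group should add a fed culture and an HBSS culture that receive vehicle alone. The four lysates then support two calculations.

For signaling, divide the phospho-S90 intensity by total Beclin 1, and subtract the fed vehicle value from the starved vehicle value. Without the drug, fed HeLa cells have very little signal, and starvation produces a clear increase.

For flux, correct LC3-II for loading, and subtract the vehicle value from the bafilomycin value in the same medium. The inhibitor remains a standard tool for this purpose.

The phospho-S90 band in the fed, treated culture should be described as a response to the drug. The assignment should be answered from the two vehicle lanes.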